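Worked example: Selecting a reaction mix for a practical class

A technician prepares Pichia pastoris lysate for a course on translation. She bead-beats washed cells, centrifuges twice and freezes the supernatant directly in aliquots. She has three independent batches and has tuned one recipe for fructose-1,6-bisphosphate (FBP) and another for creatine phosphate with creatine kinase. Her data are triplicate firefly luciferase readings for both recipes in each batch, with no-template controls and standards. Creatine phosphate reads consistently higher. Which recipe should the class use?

A direct comparison of energy sources can mislead when the lysate has been gel-filtered or dialysed. Those treatments probably remove small molecules needed for glycolysis, which handicaps FBP while sparing the self-contained creatine kinase system. In that case, one remakes the lysate without desalting before rejecting FBP.

Here, however, the supernatant went straight from the centrifuge to the freezer. Its small molecules were never separated out, so the technician can analyse her readings in the ordinary way.

1. Check that the reactions are comparable. Both recipes should have used the same lysate fraction, template preparation, incubation conditions and detection reagent. Their magnesium and buffer concentrations may differ, since each recipe was tuned separately.

2. Subtract the background. For each recipe in each batch, take the mean no-template signal away from the readings obtained with template.

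3. Convert the corrected signals to active luciferase concentrations. Within the linear range of the blank-corrected standards, concentration equals corrected signal divided by the slope, multiplied by any dilution factor.

4. Average each set of triplicates. This leaves one value per recipe per batch. Replicate wells describe pipetting and assay variation, whereas separate batches show whether the result survives a new preparation.

5. Compare the recipes within each batch. Divide the creatine phosphate yield by the FBP yield, and report all three ratios. Check that the gap is large compared with the scatter among wells.

6. Select the recipe that reliably makes more protein, and confirm that its signal is easy to read on the classroom instrument.

Provided its lead remains after these routine calculations, creatine phosphate with creatine kinase is the right choice for the class. FBP has had a fair test, and there is no reason to remake the extract. The technician can order the kinase and use the aliquots already in her freezer.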